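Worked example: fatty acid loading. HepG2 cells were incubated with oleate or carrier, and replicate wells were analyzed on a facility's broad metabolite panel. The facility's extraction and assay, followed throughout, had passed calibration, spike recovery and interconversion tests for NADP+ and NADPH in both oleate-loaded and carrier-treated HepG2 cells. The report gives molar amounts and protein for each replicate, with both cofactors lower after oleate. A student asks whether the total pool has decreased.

The existing data can answer this. A broad panel may misstate the direction of an NADP change when unverified handling allows losses or ion suppression to differ between groups. Here, the extraction and assay have already been validated for both forms in the same cells under both conditions, so no remeasurement is needed. Add the moles of NADP+ and NADPH for each replicate, divide by protein, and calculate the oleate-to-carrier fold change with its confidence interval. If the interval lies below one, report a decrease, showing both forms alongside the total.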